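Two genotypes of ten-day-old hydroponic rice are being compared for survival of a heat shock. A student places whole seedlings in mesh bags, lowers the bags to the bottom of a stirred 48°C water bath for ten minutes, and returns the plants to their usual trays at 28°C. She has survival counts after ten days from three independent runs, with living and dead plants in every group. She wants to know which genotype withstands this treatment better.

Question 1. When can a rice heat assay end up measuring water retention?

Answer. This happens when shoots spend days in hot, unsaturated air. Transpiration can exceed uptake even with the roots in solution, and seedlings can die of dehydration. Comparing moderate and near-saturated humidity then helps separate water retention from other protection.

Question 2. Does this experiment need that comparison?

Answer. It does not. The seedlings are entirely underwater for the few minutes of heating, so their leaves cannot lose water to hot air. Changing the humidity above the bath would not change their exposure. The counts can be read in the ordinary way, as survival of acute heat injury.

Question 3. How should she analyze and report the counts?

Answer. She should calculate the proportion surviving for each genotype in each run, then estimate the genotype difference and its confidence interval, treating runs as blocks and allowing for seedlings sharing a bag. A consistently higher proportion identifies the more tolerant genotype for this shock. Her report should state the bath temperature, immersion time, and recovery conditions.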